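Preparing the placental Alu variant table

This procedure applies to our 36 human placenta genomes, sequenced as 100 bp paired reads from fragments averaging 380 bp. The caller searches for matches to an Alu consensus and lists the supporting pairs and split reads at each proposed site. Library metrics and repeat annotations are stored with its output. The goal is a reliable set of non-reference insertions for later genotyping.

1. Delete all calls within 200 bp of 7SLRNA entries. These relatives of Alu attract consensus matches, but are labelled srpRNA and escape Alu-only filters.
2. Delete pair-only calls within one fragment length of any reference Alu, using an upper percentile from the library metrics. A breakpoint-sized pad fails because normal pairs of outlying length suggest insertions much farther away.
3. Keep remaining pair calls only with at least two fragments per flank, to suppress chance support.
4. Provisionally spare uniquely anchored split-read calls from step 2, which hides many real sites. Long split reads do without that mask, but ours are short, so check Alu-adjacent calls by PCR and use a narrow mask if errors persist.
5. Do not mask unrelated repeats, as they cause neither error.
6. Tune both unproven widths by plotting call density against annotation distance for each evidence type. Track known insertions lost.
7. Run PCR on random calls of each type, and separately on gene hits, where rare errors matter most.
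8. Score each method's sensitivity against the other's validated calls. Our shared reads make the combined figure, 1 − (1 − s1)(1 − s2), optimistic.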